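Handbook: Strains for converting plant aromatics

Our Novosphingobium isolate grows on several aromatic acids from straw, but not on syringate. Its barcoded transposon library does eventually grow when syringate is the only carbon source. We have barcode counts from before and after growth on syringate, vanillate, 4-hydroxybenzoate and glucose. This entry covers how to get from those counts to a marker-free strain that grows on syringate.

1. Plan three in-frame deletion strains from the outset: the top repressor, its best-supported partner, and both together. Fitness is roughly log2(final/initial abundance), centered on the typical gene. Here the typical mutant does not grow, so feeble growth can score enormously. Single insertions also cannot reveal what two disruptions would do.

2. To find the partner, list all regulators with syringate fitness above 1 and t above 4. Favor those scoring strongly on another aromatic but not on glucose, which suggests relevance to this pathway.

3. Check adjacent operons and the targets of homologs. An enriched regulator beside depleted catabolic genes probably represses them. Seek a pair controlling complementary steps.

4. Finish the double even if neither single grows, because either remaining repressor could keep the pathway closed.

5. Compare lag, rate and final density with wild type in replicate on each aromatic. Keep a single if it matches the double.

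Evidence for such pairing is thin, so step 5 decides. No deletion can supply an enzyme the isolate lacks.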